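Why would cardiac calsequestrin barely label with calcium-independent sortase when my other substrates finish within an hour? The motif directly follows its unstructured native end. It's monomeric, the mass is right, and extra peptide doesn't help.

My best bet is that the motif needs a spacer. Cardiac calsequestrin ends in a long, very acidic stretch, and an acidic run directly before the motif can slow ligation even in an unstructured tail, possibly by hindering the motif's leucine from entering sortase's hydrophobic pocket. That would fit extra peptide not helping, since the enzyme must attack the motif before the peptide takes part. With calcium-independent sortase, your buffer probably also lacks divalent ions that would screen the charge.

The quickest test with your existing protein is a small screen comparing your current buffer with 300 and 500 mM NaCl, and separately with 5 mM magnesium chloride or 0.5 to 1 mM calcium chloride. Leave out chelators, sample at one and four hours, and run a good substrate alongside. Improvement specific to calsequestrin would support charge as the cause. Spin the samples and check for a pellet, because divalent ions, particularly millimolar calcium, can make calsequestrin polymerise and hide the tail.

The other possibility is that the tail folds back against the protein, which can happen even in a monomer. If the screen does nothing, try equimolar sortase for several hours, watching for hydrolysis by mass.

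The lasting fix for either cause is a neutral glycine and serine spacer of 10 to 15 residues before the motif. If you need to stay close to the native sequence, one glycine may be enough to offset the acidic run, but expect hours at room temperature and check with a small time course. Failing that, label the N-terminus. I would avoid trimming the acidic tail, since it contributes to calcium binding and polymerisation.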